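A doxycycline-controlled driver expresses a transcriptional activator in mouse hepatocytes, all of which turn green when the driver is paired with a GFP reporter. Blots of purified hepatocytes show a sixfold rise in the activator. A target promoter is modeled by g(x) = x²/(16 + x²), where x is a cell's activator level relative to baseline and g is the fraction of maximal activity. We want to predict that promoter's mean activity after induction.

Begin with what lysis does, which is to pool protein. For cells of similar size and baseline, the blot ratio B is the mean of x. If a fraction f reaches level R and the remainder sits at r, then

B = fR + (1 − f)r, so R = [B − (1 − f)r]/f.

Each promoter responds to its own cell's activator. Therefore

mean activity = f·g(R) + (1 − f)·g(r).

With f = 1, this is g(6), or 0.69. With a hypothetical f = 0.25 and r = 1, R becomes 21 and mean activity is about 0.29. One blot thus permits predictions more than twofold apart.

The deciding quantity is f, which B cannot supply. Neither can GFP, whose synthesis and turnover may differ from the activator's. How often the two patterns diverge is poorly known, so f must be measured.

Immunostain the activator in treated and untreated livers matched to the blotted ones. Score hepatocytes identified independently with a DNA stain. A shift of the whole distribution justifies using g(6). Otherwise, obtain f for each mouse from a cutoff based on untreated livers, and substitute it above.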